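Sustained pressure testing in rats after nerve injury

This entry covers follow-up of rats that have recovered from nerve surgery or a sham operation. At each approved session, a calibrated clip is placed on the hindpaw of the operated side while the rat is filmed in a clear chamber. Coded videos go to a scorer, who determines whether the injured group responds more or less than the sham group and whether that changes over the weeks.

1. Record a quiet baseline, about 60 seconds of pressure, and five minutes after unclipping. Verify in pilots that shams settle within this time. Sensitized animals may lick long after controls stop, and ending early loses that difference.
2. Time every shaking episode as well as every licking episode, reporting seconds and bouts per period. Shaking can displace licking as responses intensify, so licking alone could make a worsening rat appear improved.
3. Designate shaking under pressure, licking under pressure, and licking after unclipping as primary outcomes beforehand. Each helps interpret the others.
4. Treat increased shaking with extended licking afterward as a heightened response, even when licking under pressure declines. Compare with baseline, since injury can cause spontaneous paw behaviors.
5. Accept reduced pain only when responses diminish, no other pain behavior takes over, and movement is preserved. A weak limb can also lower scores.
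6. Graph shaking against licking for every rat and review episode timing. Displacement is inferred from sparse mouse evidence and needs checking in this model.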